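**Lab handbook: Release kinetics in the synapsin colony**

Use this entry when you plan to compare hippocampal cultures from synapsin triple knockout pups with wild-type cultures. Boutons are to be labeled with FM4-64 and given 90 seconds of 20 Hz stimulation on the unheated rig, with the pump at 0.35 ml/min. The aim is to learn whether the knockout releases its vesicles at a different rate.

Destaining in saline alone is customary, but it may leave clearance limiting the rate. The scavenger Captisol speeds FM4-64 loss under these conditions, judging qualitatively. Reproducibility between labs is uneven, so check here.

1. Interleave FM4-64 and FM2-10, because FM2-10 escapes membranes more easily and provides a benchmark.
2. Run each with and without 1 mM Captisol through wash and train, to expose effects on either dye.
3. Compare fractional loss rates, so brightness doesn't mislead.
4. If Captisol brings FM4-64 level and leaves FM2-10 unaffected, always use it for both genotypes, since clearance otherwise distorts the comparison.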